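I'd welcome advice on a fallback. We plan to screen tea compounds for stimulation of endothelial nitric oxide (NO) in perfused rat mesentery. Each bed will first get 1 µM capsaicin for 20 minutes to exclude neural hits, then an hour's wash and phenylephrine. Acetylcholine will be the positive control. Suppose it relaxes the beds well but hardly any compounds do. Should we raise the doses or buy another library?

Before doing either, consider the step that clears away an unwanted pathway. Such treatments can disturb the process next door, so what remains needn't be normal. Plant biologists who repeatedly scavenge peroxide from flower buds with iodide also raise the petals' superoxide signal. Nobody knows why, but they cannot assume that only peroxide has changed.

For you, capsaicin is the clearing step and NO synthesis is the neighbour. Real hits would score as inactive, and you could discard a useful library.

The cause is CGRP, a peptide that capsaicin releases from the nerves. It leaves the endothelium making almost no stimulated NO an hour later. Your positive control conceals this, because acetylcholine then works through prostanoids and hyperpolarization.

Make that control specific for NO. In companion beds, maintain 10 µM indomethacin, contract with 70 mM KCl, and give 100 nM acetylcholine. A weak response after capsaicin, with preserved relaxation to 300 nM of the NO donor SNAP, indicates an endothelial deficit. Then rescreen at the original doses without capsaicin, and check hits for CGRP-mediated action with 300 nM CGRP(8–37).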